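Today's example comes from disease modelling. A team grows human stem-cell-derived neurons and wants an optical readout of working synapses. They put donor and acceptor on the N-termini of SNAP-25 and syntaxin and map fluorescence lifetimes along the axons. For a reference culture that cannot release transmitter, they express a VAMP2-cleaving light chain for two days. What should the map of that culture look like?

You should expect bright beads on a dim string. The string fades because fusion no longer supplies cis complexes. The beads persist because the two uncut SNAREs still associate, probably in pairs encouraged by the active zone. So a FRET hotspot cannot certify a working synapse.

To estimate what remains, take untreated bouton binding and subtract the adjacent shaft. In cortical cultures, that leaves a little over a tenth bound. We cannot assume the same number in human cells, so measure both compartments, confirm cleavage by staining, and test release independently.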